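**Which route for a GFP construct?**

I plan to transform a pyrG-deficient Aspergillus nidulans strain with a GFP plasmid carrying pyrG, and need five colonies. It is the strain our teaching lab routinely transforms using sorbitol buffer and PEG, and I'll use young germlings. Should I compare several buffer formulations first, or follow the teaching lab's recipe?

**Best answer**

You might worry about finding a suitable antibiotic, but pyrG lets you select simply by omitting uridine and uracil.

The more interesting issue is inheriting a recipe with one highly concentrated ingredient. At such levels, minor chemical effects can govern the outcome. In Ilyonectria, sorbitol buffer yields almost no transformants, whereas 200 g/L mannitol with 40% PEG4000 works, for reasons unknown. That makes a sugar screen worthwhile for a fungus without a working method.

For this trap to catch you, though, the sugar must be a poor match for your organism. Your very strain already transforms in this buffer, as many fungi do, and five colonies demand no special efficiency. Follow the teaching lab's recipe, keep its sorbitol and PEG concentrations, include the usual no-DNA plate, and check the colonies for fluorescence.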